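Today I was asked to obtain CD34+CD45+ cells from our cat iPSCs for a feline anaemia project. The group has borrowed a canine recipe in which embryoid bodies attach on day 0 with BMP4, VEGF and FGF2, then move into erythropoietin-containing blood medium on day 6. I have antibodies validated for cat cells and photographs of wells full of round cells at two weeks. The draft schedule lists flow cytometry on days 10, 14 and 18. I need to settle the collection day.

That schedule worries me because it starts so late. With this recipe, dog double positives arise around days 6–7 and can disappear by day 9, while erythroid cells go on filling the medium. If cat cells behave similarly, I could get three negative samples and wrongly blame the line. The photographs cannot tell me whether progenitors remain.

I do not know that the dog timing transfers, so day 7 is only my starting guess. I will stain daily from day 5 through day 9, keeping spare wells to continue if the population has not peaked. I will note when round cells first appear, since the harvest may come about a day later.

I will save floating cells at the medium switch and analyse floating and attached fractions separately. Viable cells per well times the double-positive fraction will identify my best day. Then I will sort live double-positive singlets, adding wells if I need more. I will check 14-day methylcellulose colonies too, because these may be primitive-like progenitors and markers alone cannot establish stem cell identity.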